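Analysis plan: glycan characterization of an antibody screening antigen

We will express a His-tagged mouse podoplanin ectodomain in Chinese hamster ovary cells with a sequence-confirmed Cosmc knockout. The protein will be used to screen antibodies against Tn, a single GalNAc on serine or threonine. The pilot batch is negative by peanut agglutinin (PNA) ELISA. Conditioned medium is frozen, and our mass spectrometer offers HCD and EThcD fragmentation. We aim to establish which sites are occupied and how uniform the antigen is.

The primary search will include core 1 (Gal-GalNAc) alongside Tn. Cosmc-knockout cells can retain minor core 1 that mass spectrometry detects despite a negative PNA ELISA. Searching for Tn alone would miss it and overstate uniformity.

1. Host. Cosmc encodes a chaperone, so the synthase gene, C1galt1, remains intact. Some enzyme may still fold, although this explanation is untested. If screening requires antigen free of core 1, we will move to a C1galt1 knockout and verify its product.

2. Purification. We will use the His tag. Any lectin enrichment will use Jacalin, which binds both structures, because the Tn-binding lectin VVA can hide core 1.

3. Search. HexNAc (+203.0794 Da) and Hex1HexNAc1 (+365.1322 Da) will both be variable modifications on serine and threonine. We will permit mixtures within a peptide and enough modifications to occupy every site.

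4. Sialylation. If material that has not been desialylated yields ions at m/z 274.092 or 292.103, we will add sialylated forms at +291.0954 Da per NeuAc.

5. Validation. Core 1 candidates will be checked for a precursor 162.0528 Da above the corresponding all-Tn form and an oxonium ion at m/z 366.140. Localization will rely on EThcD, since core 1 plus a separate Tn has the mass of one galactosylated core 3. Unresolved sites will be reported as ambiguous.

6. Completeness. We will inspect peptide spectra, and the intact mass spectrum if obtained, for unexplained hexose increments. Relative intensities will be labeled approximate because glycoforms ionize differently.

We expect mostly Tn and possibly a little core 1. Evidence for residual core 1 is limited and differs among laboratories, so steps 5 and 6 will determine whether it is detectable in this hamster line.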